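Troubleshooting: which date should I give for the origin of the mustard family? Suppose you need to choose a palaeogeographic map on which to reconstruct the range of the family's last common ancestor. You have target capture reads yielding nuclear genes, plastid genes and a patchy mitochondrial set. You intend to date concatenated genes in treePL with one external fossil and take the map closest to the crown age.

Establish how far the age moves before choosing a map. For at least one family of plants dated like this, different analyses of the same reads can put one genome's crown about 15–20 million years apart with almost no change in its backbone. A bootstrap interval misses this because every replicate inherits the same samples, alignment and settings.

1. Date the three genomes separately. Their backbones can conflict, and mitochondrial ages can be much older than the rest.

2. Wherever recovery is incomplete, build matrices requiring roughly 15%, 50% and 80% of genes per sample, and record each age with its interval. Give this priority, since filtering is a demonstrated cause. In the affected family, moving from 50% to 80% takes nearly a third off the mitochondrial crown age, while moving from 15% to 50% does little. Whether nuclear and plastid ages respond is something your own runs must show. The strictest cutoff can remove over half your species, and no cutoff is known to give a truer date.

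3. Align a modest set of genes with and without a codon-aware method, including the taxa that define the crown and the calibrated node. Estimate branch lengths on one fixed topology and date both identically. A pipeline revision can make that family's nuclear and plastid crowns around two-thirds older, although alignment is only one candidate explanation.

4. If the two ages differ by more than the bootstrap interval you intend to quote, inspect the alignments and, as a first attempt, re-date the full data under both. Otherwise keep one alignment.

5. Whatever that comparison shows, re-date one tree over plausible smoothing values and calibration bounds.

6. State the spread for each choice that moves the age. If none does, describe the age as stable to the choices tested.

Use a single map if the whole spread fits its time slice. Otherwise, reconstruct the ancestral range on every map the spread covers.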